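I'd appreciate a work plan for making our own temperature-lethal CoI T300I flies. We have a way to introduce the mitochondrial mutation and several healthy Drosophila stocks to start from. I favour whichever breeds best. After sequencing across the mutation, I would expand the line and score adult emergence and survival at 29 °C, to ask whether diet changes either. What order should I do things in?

Choose the starting stock by its CoIII sequence before you do anything else. With leucine at CoIII residue 109, T300I blocks adult emergence at 29 °C and kills existing adults within five days. With proline, which may protect the enzyme's hold on cardiolipin, the mutants emerge and live normally. Most stocks have proline, so picking your best breeder is likely to waste months.

1. Amplify and sequence the region covering CoIII 109 from each culture on your shelves. Vigour cannot substitute for this, because the two types are indistinguishable in lifespan, movement and ATP until T300I is present.

2. Take females from a leucine culture as your donors. If you have none, obtain one and verify it on arrival.

3. Introduce T300I into that mtDNA, and raise the recovered lines at 18–22 °C, where they stay healthy.

4. Use females of those lines in every subsequent cross. Males can provide the nuclear background you want, but mating a proline line to leucine males will never repair it.

5. Sequence both CoI 300 and CoIII 109 in each line. Keep those that have isoleucine and leucine respectively, with no mixture of mtDNA types.

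6. Prepare controls with the same nuclear background, preferably carrying the unedited donor mtDNA.

7. On standard food, rear one set of mutants and controls at 29 °C to score emergence. Shift a second set as adults and count deaths daily. A test in the cool incubator would not reveal the defect.

8. If mutant adults are still alive after five days, go back to the CoIII genotype before investigating anything else.

Expand a line for the diet experiment once it has both residues and dies as expected on standard food.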